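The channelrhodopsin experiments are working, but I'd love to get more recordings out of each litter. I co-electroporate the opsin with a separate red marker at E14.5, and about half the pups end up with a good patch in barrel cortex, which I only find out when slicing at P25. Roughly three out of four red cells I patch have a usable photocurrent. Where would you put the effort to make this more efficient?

I'd screen the pups at P0 to P2, since half your slicing days currently go to unsuitable animals. Red fluorescence usually shows through the skin and skull under a fluorescence stereoscope. Keep pups warm, mark those with a bright patch over parietal cortex, and photograph them to learn which positions predict barrel hits. If your marker is too faint, use CAG-tdTomato.

That saves wasted preparations, and the photographs will help you increase yield. Consistently misplaced patches call for adjusting the paddle angle, while weak ones suggest poor ventricular filling or electrode contact. Stagger good pups over P23 to P27, if the experiment allows, so each gets a full recording day.

Three usable cells out of four is respectable for co-electroporation, so I'd leave the opsin construct alone. If the failures are mostly deep, patch more superficially or size-match the marker plasmid, since a smaller plasmid can reach earlier-born, deeper neurons that a larger one misses.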